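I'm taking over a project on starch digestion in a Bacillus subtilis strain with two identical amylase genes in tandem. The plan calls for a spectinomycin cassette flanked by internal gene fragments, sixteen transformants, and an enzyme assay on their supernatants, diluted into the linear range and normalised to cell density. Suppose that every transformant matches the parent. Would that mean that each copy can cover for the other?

A saturated assay could hide a drop, but the dilutions rule that out. The weaker point is that the claim concerns two separate interventions, while the procedure lets the cells decide which I get. When I don't assign the treatments, I can't assume that both are represented, and close agreement may just mean that I've repeated one of them.

If one amylase copy supplies nearly all the enzyme and my insertions are all in its quiet neighbour, activity will barely move. I'd call that mutual backup, although losing the active copy might remove almost everything.

I know that identical tandem copies can give very lopsided knockout recovery, and that the causal copy may be the absent class. That rests on one locus in pneumococcus, with the mechanism unresolved, so I can't predict whether Bacillus will do it. I need the position of every insertion.

I'll take my clones from separate transformations and run PCR from beyond the insertion site, back to unique flanking DNA for the first copy and to the repeat junction for the second. Any clone that has lost the duplication goes out. Should both mutants appear, their activities will answer the question.

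Should the second be missing, I'll compare reporters with no promoter, the native promoter, and the junction plus that promoter, watching for growth defects. A stronger junction signal would implicate the second copy. To show that it's necessary I would still need its knockout, so I'd next attempt one with an arm anchored at the junction.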